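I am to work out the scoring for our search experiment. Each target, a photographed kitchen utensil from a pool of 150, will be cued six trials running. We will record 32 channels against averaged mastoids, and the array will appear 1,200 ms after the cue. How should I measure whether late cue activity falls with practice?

Eye movements during search are the obvious worry, but the array arrives well after the activity I want.

What needs thought is the word "falls". Voltage has a sign, so a weakening response moves down if it is positive and up if it is negative. Any scoring rule borrowed from other stimuli brings an assumed polarity with it.

I would naturally borrow the late positive component (LPC), which declines as simple shapes repeat. Object photographs, though, can fill that window with a frontocentral negative slow wave. The evidence is limited and the reason unknown, but this wave shrinks with repetition. My voltage would climb, and I would report growing effort in people who were getting better.

So I will first collapse across repetitions, plot Fz, Cz and Pz separately, and map 475–700 ms. A centroparietal positivity would support an LPC. Given a sustained frontocentral negativity, I will take signed mean voltage at Cz and read a positive later-minus-first difference as a smaller slow wave. The N2 (200–250 ms) and N400 (350–450 ms) will each get their own score.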